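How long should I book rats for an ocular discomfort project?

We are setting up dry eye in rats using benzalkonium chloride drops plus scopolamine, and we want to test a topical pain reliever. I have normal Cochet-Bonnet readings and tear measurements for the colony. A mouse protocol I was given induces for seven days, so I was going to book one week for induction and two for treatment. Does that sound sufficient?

Best answer: Book a pilot of at least three weeks first, and let it set your treatment date.

In guinea pigs, this combination leaves the cornea damaged and barely responsive around day 10. With exactly the same dosing, it becomes hypersensitive by day 21. If rats do something similar, a one-week baseline could capture the opposite of the state you want, and your drug effect would be mixed up with the reversal. The guinea pig evidence is from one laboratory and the turning point is unmapped, so rats need their own time course.

1. Agree on veterinary monitoring and humane endpoints, since some ulcers may worsen.
2. Measure each animal before induction, and include a saline group.
3. Choose rat doses with your veterinarian. For reference, guinea pigs of about 350 g receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily.
4. Hold dosing steady while repeating slit-lamp, staining, tear and sensitivity assessments. Early numbness alone does not mean failure or permanent nerve loss.
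5. At each session, count spontaneous blinks and measure eyelid opening before touching the eye. Then shorten the filament from 60 mm in 5 mm steps until two of three touches produce a blink. Longer means more sensitive.
6. Set the main experiment's baseline and randomization for when edema and ulcers have largely resolved, dry eye signs remain, and sensitivity exceeds the saline group's. If that has not happened, review welfare and retest later.
7. Keep giving both inducers during the two treatment weeks. Compare against vehicle-treated model rats on the same days, checking that they stay hypersensitive and watching for readings at the 60 mm limit.

Finally, accept a move toward normal as analgesia only when the cornea is no worse. A drop that injures the surface can suppress blinking too.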